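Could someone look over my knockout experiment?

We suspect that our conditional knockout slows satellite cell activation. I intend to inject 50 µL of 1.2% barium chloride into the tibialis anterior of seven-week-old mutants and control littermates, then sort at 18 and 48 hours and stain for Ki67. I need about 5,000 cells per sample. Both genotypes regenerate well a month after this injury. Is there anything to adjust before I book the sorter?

**Accepted answer:** Yes, inject 10 µL. Barium chloride kills stem cells too, and at 50 µL you would be comparing two small remnants whose division had already been delayed by the injury. That could obscure the phenotype. Your one-month result offers no reassurance, because the effects of volume wear off by then.

1. Give both genotypes 10 µL of 1.2% solution per muscle, with anaesthesia and pain relief. Keep this dose for every time point.
2. Use a microsyringe with a 30-gauge needle. Follow the long axis, dispense over about ten seconds as you withdraw, and pause before pulling out. This technique is customary and has not been optimised.
3. Run a pilot at both harvest times, including uninjured animals of each genotype. Calculate remaining fraction = cells per injured muscle ÷ cells per uninjured muscle.
4. Verify the loss on Pax7-stained sections, which do not depend on digestion. Around a third to a half should remain in injured controls at 18 hours. Revisit your delivery if you see far fewer.
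5. Inspect several levels for intact patches, whose resting cells would dilute the activated ones. Fix your placement before considering a larger dose.
6. Divide your cell requirement by a cautious pilot yield. Provisionally allowing 1,800 per muscle, you need three muscles for 5,000 cells.
7. Present absolute numbers together with Ki67 percentages, since you are measuring only survivors. Expect something like a fifth of control cells to be positive this early. Positive cells are cycling but may not have divided.

Changing the injury will not get around this. Cardiotoxin has the same dependence on volume, and severe freezing eliminates nearly all satellite cells.

These expectations rest on sparse evidence from young mice. Neither the ideal volume nor the delay in hours is known, so rely on your pilot and add closer time points if exact timing matters.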